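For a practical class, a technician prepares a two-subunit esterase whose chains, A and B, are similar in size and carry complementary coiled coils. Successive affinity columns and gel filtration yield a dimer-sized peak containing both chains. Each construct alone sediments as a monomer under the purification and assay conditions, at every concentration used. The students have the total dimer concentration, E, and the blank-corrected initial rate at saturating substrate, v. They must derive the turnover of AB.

Independent species add their rates. If a fraction f of the dimers is AB and the remainder is AA, then v = E × [f × k_AB + (1 − f) × k_AA].

The second term matters when A forms a stable homodimer that copurifies with AB, in which case f must be measured. Here, sedimentation shows that neither chain pairs with itself, so every dimer is AB and f = 1.

The expression therefore reduces to k_AB = v/E. The students should divide as usual and report the result as the tethered esterase's turnover.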